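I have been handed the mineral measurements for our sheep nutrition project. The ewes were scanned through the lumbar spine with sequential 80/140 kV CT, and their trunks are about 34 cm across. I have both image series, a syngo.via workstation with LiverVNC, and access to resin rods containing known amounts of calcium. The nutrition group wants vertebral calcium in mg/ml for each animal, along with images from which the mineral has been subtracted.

My first concern is that LiverVNC was built for iodine. Its beam-hardening correction takes whatever dual-energy ratio I enter as a head-sized iodine value and adjusts it for the animal's size. Calcium's ratio moves less than iodine's, so the adjustment overshoots. Entering a ratio measured at ewe size would just count size twice.

Which way will that push me? I am tempted to say that bigger bodies lower the ratio, but it can rise with size in sequential 80/140 kV scans, even though it can fall with a split filter. My guide is:

calculated/true concentration ≈ (R_true − 1)/(R_effective − 1)

Here R_effective is the ratio after the software's adjustment. If our trend is upward, I should expect leftover bright bone and calcium about a fifth too low. With split-filter data, the denominator could approach or cross zero, saturating the image black or white. The evidence comes from a single scanner and software version, so I need our own trend.

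1. I will scan several rod concentrations and a calcium-free rod in a 34 cm phantom, using the ewes' protocol.
2. I will fit 80 kV HU against 140 kV HU, then repeat at about 20 cm to see how the slope moves.
3. I will enter the 34 cm slope as the ratio and switch the iodine correction off. These two settings matter most.
4. I will match the basis materials to the background, using fat and resin for the rods and appropriate tissue values for the ewes.
5. I will calibrate enhancement HU against known concentration at each size.
6. I will compare each rod's virtual non-contrast value with the blank, since resin itself can read around 55 HU. Residuals that climb with concentration mean my ratio is too high, and residuals that sink mean it is too low.

I won't request smoother reconstructions, because they would leave the bias in place.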